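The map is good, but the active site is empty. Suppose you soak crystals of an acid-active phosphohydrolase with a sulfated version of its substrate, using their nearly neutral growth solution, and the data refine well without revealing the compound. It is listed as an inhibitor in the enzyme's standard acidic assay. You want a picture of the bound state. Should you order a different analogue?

The evidence for inhibition comes from one pH and the crystal sits at another. Potency need not carry over. For the phytase AppA from E. coli, inositol hexakissulfate is about a hundred times weaker at pH 5.5 in acetate than at pH 3.0 in glycine, which is probably why ordinary soaking fails. Cocrystallization does not rescue that case.

To check your system, determine IC50 at both the growth pH and a plausible soaking pH, with the crystallization salt present and absent. Use one substrate concentration and equal ionic strength across the pH values. For a competitive compound, compare Ki = IC50/(1 + [S]/Km), measuring Km separately at each pH.

Then select the pH giving the strongest inhibition compatible with diffraction. A heavily buffered solution with ligand close to its solubility limit and dispensable salts removed is a workable start. Match the cryoprotectant's pH, buffer and ligand to it, and judge success by omit density for the entire compound.

Keep the present analogue until you have tried it under those conditions.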